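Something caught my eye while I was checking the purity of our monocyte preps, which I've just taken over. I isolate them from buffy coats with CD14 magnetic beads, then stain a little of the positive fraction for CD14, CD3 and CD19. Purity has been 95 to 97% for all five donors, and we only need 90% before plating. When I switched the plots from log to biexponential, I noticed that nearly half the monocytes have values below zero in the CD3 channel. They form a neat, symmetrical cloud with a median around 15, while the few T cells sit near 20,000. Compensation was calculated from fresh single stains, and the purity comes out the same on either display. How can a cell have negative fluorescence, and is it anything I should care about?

Nothing is wrong, and your preps are fine to plate. The cells aren't emitting negative light. The number on the plot is an estimate left after the cytometer subtracts its electronic baseline and compensation subtracts spillover from the other dyes.

Monocytes have no CD3, so their true signal in that channel is close to zero. Each measurement carries some random noise, which leaves some cells slightly above zero and others slightly below. With a median of 15, you'd expect nearly half to be negative. A log axis can't show those values and piles them against the edge, whereas biexponential lets you see the whole cloud.

Overcompensation would pull the cloud's centre clearly below zero, typically further as CD14 gets brighter. Yours is symmetrical, near zero and well separated from the T cells. Keep the biexponential display, and let your CD3-negative gate extend far enough below zero to include the whole population.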